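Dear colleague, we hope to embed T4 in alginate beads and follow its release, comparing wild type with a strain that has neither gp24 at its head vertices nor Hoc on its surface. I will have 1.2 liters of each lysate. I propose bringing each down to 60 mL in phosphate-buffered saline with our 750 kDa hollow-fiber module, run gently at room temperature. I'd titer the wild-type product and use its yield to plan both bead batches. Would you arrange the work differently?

Letting wild type stand in for both strains is the common shortcut, and here it will overstate your mutant supply. T4 lacking gp24 and Hoc loses more infectivity in this process than other tested variants, even at low pressure. A short dose could then look like poor release. Rehearse on a small scale first.

1. Take four aliquots of each lysate, recording volumes. Set one aside, and dilute one at least 100-fold into your saline.
2. Send the third through the module at the pressure, flow and number of passes you intend to use. Save the permeate, which is the liquid crossing the membrane, and a rinse of the module.
3. Spin the fourth, filter it at 0.22 µm, and run it over a Sepharose 4B size-exclusion column. Give all aliquots the same time and temperature.
4. Titer every input and output, including permeate and rinse, by replicate plaque assays that day.
5. For both strains, compute recovery = (titer out × volume out)/(titer in × volume in). Base your decision on this. With twentyfold concentration, even a fivefold rise in titer would mean three quarters was gone.

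Then follow the losses. If the resting aliquot declines, work faster or colder. If saline alone lowers recovery, try phosphate-free saline with 5–20 mM calcium chloride, remembering that calcium will gel alginate on mixing. Substantial phage in the permeate calls for an intact or tighter membrane, while phage in the rinse calls for a recovery flush. If the remaining loss is confined to the module, try reduced flow. If both processes lose phage and buffer alone does not, look for clumps or sticking to surfaces.

The scientist writes back, "If the module does badly, can I count on the column to rescue us?"

The expert replies, "No. It produces infectious stocks of these mutants, but it dilutes them, and it isn't known to return more phage. Use it if your pilot shows better recovery. If the module recovers well on repeated runs, put the full batch through that."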